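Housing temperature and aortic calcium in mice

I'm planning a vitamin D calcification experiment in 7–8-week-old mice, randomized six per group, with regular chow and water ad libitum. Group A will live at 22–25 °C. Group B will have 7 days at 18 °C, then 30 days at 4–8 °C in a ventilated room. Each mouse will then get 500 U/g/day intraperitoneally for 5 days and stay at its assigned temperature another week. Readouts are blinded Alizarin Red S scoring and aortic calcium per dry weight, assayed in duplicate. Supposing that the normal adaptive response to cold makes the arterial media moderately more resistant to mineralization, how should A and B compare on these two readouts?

A mouse moved from 18 °C to 4–8 °C first shivers and constricts its tail vessels, then recruits brown fat over the following weeks. Frostbite or organ damage could make group B simply sick, but tissue cannot freeze at these temperatures, and gradually acclimated mice with food and dry bedding normally maintain their core temperature. Brief warming during injections will not undo a month of adaptation.

The vulnerable period comes after dosing, when hypercalcemia suppresses appetite in an animal that needs continuous fuel. Sustained hypothermia would replace the adapted state with illness. It would have to affect several mice to drive the comparison, so daily weights, body temperatures and predefined humane endpoints matter during those twelve days.

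Cold mice also eat up to roughly twice as much, taking in more calcium and phosphate. This could mask moderate protection if it appreciably raised circulating mineral levels. However, at this toxic dose much of the calcium comes from bone, and intake should fall in both groups. The extra food is therefore more likely to narrow the difference than reverse it, and food intake and serum calcium and phosphate would reveal a large imbalance.

Under the stated supposition, both groups should calcify, but B should show less medial Alizarin Red S staining and less calcium per dry weight than A. The reduction should be moderate, with some overlap between animals, and clearer in the calcium assay because staining samples patchy lesions.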